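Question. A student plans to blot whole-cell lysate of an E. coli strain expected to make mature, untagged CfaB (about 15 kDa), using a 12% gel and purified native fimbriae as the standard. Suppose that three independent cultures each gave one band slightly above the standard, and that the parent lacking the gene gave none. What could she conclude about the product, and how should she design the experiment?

Model answer. Two things vary between the compared lanes: the source of the molecule and the mixture that carries it. Since sample composition can itself affect migration, a difference in position cannot be assigned to the molecule until composition is held constant. Replicates would show only that the difference is reproducible.

The blank parent lane would indicate that the band depends on the gene. Its height would not establish a larger or modified product, because E. coli lysate can consistently make normal CfaB run above the identical purified protein. Concluding that the strain makes a faulty subunit would be unjustified.

Her positional reference should be purified protein mixed into lysate, included in the initial experiment. She should add fimbriae to parent lysate before the sample buffer, matching the test sample's growth conditions, cell equivalents and approximate band intensity. Pure standard, spiked parent, test lysate and unspiked parent should then run in adjacent lanes. If lysate explains the gap, the spiked band should rise to the height of the test band, and with the unspiked parent blank she can accept the product as CfaB.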